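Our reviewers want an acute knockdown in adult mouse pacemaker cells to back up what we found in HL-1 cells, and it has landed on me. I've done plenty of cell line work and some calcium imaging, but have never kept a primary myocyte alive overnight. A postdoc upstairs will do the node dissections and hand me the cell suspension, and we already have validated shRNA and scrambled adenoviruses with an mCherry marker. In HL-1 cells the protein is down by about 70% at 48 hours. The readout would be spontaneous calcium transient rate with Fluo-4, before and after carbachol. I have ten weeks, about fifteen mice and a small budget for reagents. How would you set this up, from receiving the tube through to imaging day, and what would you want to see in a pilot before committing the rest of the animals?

I'd infect on the day of isolation and image at 48 hours, spending three mice on a pilot. Your main risks are cells losing their shape and slower knockdown than in HL-1.

Ask whether calcium has been restored. If not, raise it stepwise to 1.8 mM over about 20 minutes. Pipette gently with wide-bore tips and plate small drops on laminin-coated glass (20 µg/ml, two hours). Use M199 with ITS, 0.1 mg/ml BSA, pen/strep and 20 µM (S)-nitro-blebbistatin. I'd choose it over BDM, in which most cells can shorten and round up by day two. Ordinary blebbistatin at 6.5 µM also works, but fluoresces and loses a few spindles. Include 5% serum for two hours of attachment, then infect overnight serum-free, keeping the drug in and trying MOIs of 50 and 100.

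On imaging day, wash out the drug thoroughly, especially ordinary blebbistatin, since blue light makes it phototoxic. Load 2 µM Fluo-4 AM for 15 minutes, rest for 15, and record mCherry-positive cells in Tyrode's at 35°C and at least 50 frames per second. Start with 100 nM carbachol, aiming for partial slowing.

Results with these drugs vary between labs, so count spindles as a fraction of all cells in random fields at plating and on imaging day. Before committing, I'd want that fraction holding up, five or more regularly firing, infected cells per virus per prep, scrambled cells behaving like uninfected ones, and clear knockdown by immunostaining, since there's too little material for blots. If knockdown is weak, try 72 hours, rechecking shape.

Then run six two-mouse preps, splitting each between viruses, and analyse blind with prep as the replicate.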